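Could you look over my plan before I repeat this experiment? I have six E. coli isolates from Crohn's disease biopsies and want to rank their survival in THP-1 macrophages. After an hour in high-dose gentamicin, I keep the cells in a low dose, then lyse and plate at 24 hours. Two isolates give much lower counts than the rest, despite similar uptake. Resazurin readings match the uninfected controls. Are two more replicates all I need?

Measure release too. Bacteria that exit alive die in gentamicin and look cleared, even with normal resazurin readings.

At 22 hours, wash twice, plate the last wash to check carryover, and add antibiotic-free medium. At 24 hours, plate each well's entire supernatant (S) and its lysate (L). Rank by L over baseline, showing S/(S+L) alongside. If your two isolates release heavily, you cannot call them poor survivors.

Beforehand, incubate each isolate's macrophage-free supernatant and count colonies at intervals, since optical density can miss early divisions. Shorten the window if counts rise within it.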